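A pharmacologist would naturally expect that removing 90% of a receptor removes most of its signal. With US28, a receptor that is active without any ligand, about half remains. A small amount probably keeps the downstream machinery close to capacity.

An immunologist might equally trust a pipette to compare bead coatings. Yet neutrophils readily engulf hand-delivered beads whose coating works poorly in suspension, possibly because contact is forced. The mechanisms differ, but each assay can return a strong response to a weak input.

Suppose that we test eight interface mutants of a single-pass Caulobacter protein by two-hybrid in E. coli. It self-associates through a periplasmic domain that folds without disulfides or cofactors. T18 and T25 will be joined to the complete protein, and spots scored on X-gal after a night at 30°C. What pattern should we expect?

Colony colour lies downstream of binding, as signalling lies downstream of US28, and the anchor may enforce proximity as the pipette does. Suspect, therefore, that even defective mutants will be blue and the interface will seem unimportant. This happens with E. coli MreC, possibly through crowding or bridging by native proteins, but the evidence covers only that protein. Test yours as follows.

1. Remove the cytoplasmic tail and transmembrane helix, retaining the entire periplasmic region. Omit a signal peptide so that it stays cytoplasmic.
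2. Attach T18 and T25 at the N-terminus, with each mutation in both.
3. Require a strong wild-type signal over empty vectors. If there is none, switch to full-length crosslinking.
4. Spot both formats on 40 µg/mL X-gal and 100 µM IPTG, and immunoblot negatives.
5. Score stable domains that lose colour as impaired, even when their full-length counterparts stay blue.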